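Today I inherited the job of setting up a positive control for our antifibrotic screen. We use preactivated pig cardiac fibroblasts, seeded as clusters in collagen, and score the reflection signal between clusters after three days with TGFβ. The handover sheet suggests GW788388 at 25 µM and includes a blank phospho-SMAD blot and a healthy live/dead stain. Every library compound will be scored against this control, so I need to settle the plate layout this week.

Nothing on that sheet tells me whether 25 µM stops remodeling. In human skin fibroblasts, this compound works at low micromolar doses and loses its effect above roughly 10 µM without toxicity. LY2109761 rebounds too, and at high doses drives remodeling itself through MEK–ERK despite silent SMAD. My positive control could end up inhibiting nothing.

So I will first titrate against the collagen signal, using 0.25, 0.74, 2.2, 6.7 and 20 µM plus the proposed 25. Drug goes in 90 minutes ahead of TGFβ, with equal DMSO throughout, capped at 0.2%. Each dose also gets wells without TGFβ, where a rise over vehicle would expose stimulation.

I will divide the signal the drug removes by the signal TGFβ adds over vehicle, and look at every point, since a sigmoid fit would conceal an upturn. I want the lowest dose that suppresses both remodeling and SMAD without increasing ERK phosphorylation or death.

I cannot assume pig heart cells share those thresholds, and the ERK explanation is untested for GW788388. My pilot plate has to decide.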